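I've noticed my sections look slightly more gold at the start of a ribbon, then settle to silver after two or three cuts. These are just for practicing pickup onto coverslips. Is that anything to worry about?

No, that's normal, and those sections are fine for pickup practice. Gold just means slightly thicker, roughly 90 to 150 nm against 60 to 90 nm for silver. The first few cuts often come off thick because the block expands a little during a pause, or after your hands have been near it, and it takes a few strokes to settle. A steady run of silver afterward means the knife and microtome are behaving.

When you move on to real samples, a few habits will keep the thickness even:

- Let the first three or four sections go by and nudge them aside with an eyelash before starting the ribbon you want.
- Cut each ribbon in one uninterrupted run on the motor, with the draft shield in place if you have one.
- If you need every section in a series, keep the gold ones and note their positions, since thickness affects volume estimates.

It would only need attention if the colors kept alternating along the ribbon, in which case you'd tighten the block and knife clamps and look for drafts.

For now, the color change is handy. The gold end marks the first sections cut, so you can use it to practice landing ribbons the same way around on every coverslip.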